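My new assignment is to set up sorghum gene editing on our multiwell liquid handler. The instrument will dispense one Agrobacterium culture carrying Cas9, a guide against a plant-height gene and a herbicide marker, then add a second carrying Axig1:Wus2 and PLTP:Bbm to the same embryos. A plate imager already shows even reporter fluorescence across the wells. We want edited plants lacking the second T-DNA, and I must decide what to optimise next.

I could spend weeks tuning volumes and shaking speeds against the imager, but I would only be optimising delivery. What matters more is where the WUS protein comes from. The robot dispenses the editor and morphogenes in different bacteria, just as I would by hand, and the cells I want receive only the editor. Their stimulus must come from the cells beside them.

Axig1 is a weak promoter that does its job when Wus2 is inside the regenerating cell. Here it could leave me with bright wells and no shoots. My first change is therefore a vector with strong PLTP on Wus2, keeping PLTP on Bbm too.

I will bring both cultures to OD550 0.7 and program nine volumes of editor to one of morphogene, with single-culture control wells. After selection I will screen by PCR, reject escapes and morphogene carriers, and sequence the target.

The evidence for the promoter effect is thin, and I have none for this format. One plate containing both vectors under identical selection will let me check, using morphogene-free transformants as the score.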